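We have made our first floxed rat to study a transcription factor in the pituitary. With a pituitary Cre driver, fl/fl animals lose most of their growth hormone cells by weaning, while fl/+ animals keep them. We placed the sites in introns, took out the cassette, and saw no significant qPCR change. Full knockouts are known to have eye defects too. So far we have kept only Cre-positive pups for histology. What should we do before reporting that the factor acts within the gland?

Start keeping the Cre-negative homozygotes, because your interpretation rests on them. Your affected rats have both a local deletion and two modified alleles in every cell. If the insertions disrupt intronic regulation or RNA processing, they could be nearly null everywhere, including the hypothalamus. A short PCR product offers no assurance that protein is made. How often alleles fail this badly is unclear, so test yours directly.

1. Mate fl/+ rats without Cre and compare the homozygote count with one quarter of the offspring. If they are scarce at weaning, genotype embryos.

2. Count growth hormone cells at matched ages in fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl rats. The comparison between the last two matters most, as it reveals what Cre adds.

3. Collect glands before the cells disappear, since missing cells would give a blank stain whatever the cause. Run in situ hybridization and immunostaining on adjacent sections, and check whether the antibody recognizes paralogs. Retained message with absent protein in Cre-negative homozygotes points to a faulty allele. Loss of message after Cre confirms recombination, but does not establish why the cells were lost.

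4. Inspect the eyes of Cre-negative homozygotes. Finding the known knockout defects would support widespread loss of function.

Let those rats determine your wording. If their protein and anatomy are normal, report a requirement in the recombined lineage and map it with a reporter. If they lose some cells, disclose the hypomorphic background and assign only the extra loss to local deletion. If they lose as many as the conditional mutants, report a constitutive hypomorph. The gene would still be necessary for these cells, but its expression in the gland would only suggest where it acts. You could keep using the line for loss-of-function work, while settling the location with a redesigned allele or pituitary-specific rescue.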